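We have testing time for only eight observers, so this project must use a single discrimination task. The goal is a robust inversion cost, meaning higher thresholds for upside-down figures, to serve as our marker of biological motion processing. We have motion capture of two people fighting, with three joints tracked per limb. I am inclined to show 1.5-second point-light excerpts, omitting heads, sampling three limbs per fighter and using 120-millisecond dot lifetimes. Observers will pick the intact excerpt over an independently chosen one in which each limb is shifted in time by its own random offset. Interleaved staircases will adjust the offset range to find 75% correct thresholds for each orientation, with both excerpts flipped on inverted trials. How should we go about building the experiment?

An inversion cost will appear only if observers rely on a cue that is easier to use upright. So what reaches their eyes? Dropping the heads and sampling three limbs per fighter removes much of the body outline, and 120-millisecond lifetimes break the trajectories into fragments. Could that make the task impossible? Each dot still lasts several frames, enough to convey direction and speed, and there are about twelve lifetimes per excerpt. Local motion should survive, though overall body shape will be weak.

What does the time shift then remove? All three joints of a limb receive the same offset, so each arm or leg keeps its segment lengths, its natural bending and its acceleration under gravity. A shifted kick is still a perfectly good kick. Those familiar movements carry much of the upright advantage, yet they appear in both alternatives and cannot help anyone choose. What differs is coordination between limbs. In such a sparse display, observers could judge that by whether clusters start moving together or drift apart, which is equally visible upside down. I could therefore get tidy thresholds that barely differ between orientations.

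What if each joint had its own offset? The elbow would then fall out of step with the shoulder and wrist, destroying natural articulation in only one alternative. Recognising a real limb would now help solve the task, giving inversion something to impair.

Could independently chosen excerpts introduce a bias? Some will be more vigorous, but random assignment makes that noise, and it prevents direct matching of trajectories. Flipping both excerpts and interleaving staircases likewise keeps orientation from revealing the answer and spreads practice evenly.

I would build the experiment with independent time offsets for each joint, keeping the other settings and comparing log thresholds within observers. I am fairly confident that shifting whole limbs risks an inversion cost too small for eight people to reveal. Use the opening practice trials to check that inverted thresholds fall within the available offset range.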